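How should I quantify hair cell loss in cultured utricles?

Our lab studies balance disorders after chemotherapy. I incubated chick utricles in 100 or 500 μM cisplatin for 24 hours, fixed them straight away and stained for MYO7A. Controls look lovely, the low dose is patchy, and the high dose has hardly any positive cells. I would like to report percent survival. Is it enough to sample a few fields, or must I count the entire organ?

Sampling matched fields is fine. What you accept as a surviving cell matters much more.

In newborn mouse cochlea, a day at 500 μM can make MYO7A almost invisible while nearly every hair cell stays in place. Cisplatin probably shuts down production of the protein, and the signal comes back almost completely after a drug-free day. That evidence is limited and may not transfer to chick utricle, so test it before reporting a kill.

Counterstain your samples with phalloidin and DAPI, and take stacks from the bundles down through the supporting cell nuclei. Accept any cell with a bundle or cuticular plate over an intact nucleus, even if the antibody shows nothing. Check side views so you don't credit it with a supporting cell's nucleus. Divide the count per unit area by the control value and multiply by 100.

Then repeat the exposure, giving some utricles another 24 hours in fresh medium. If structural counts stay level and MYO7A counts climb to meet them, your dark fields reflected lost staining. Empty positions indicate real loss.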